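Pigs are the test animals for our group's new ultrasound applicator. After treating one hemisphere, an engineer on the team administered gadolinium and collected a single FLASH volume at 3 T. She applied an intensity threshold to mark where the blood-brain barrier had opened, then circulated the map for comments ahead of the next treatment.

Her threshold cannot distinguish escaped gadolinium from gadolinium inside vessels. FLASH offers a more uniform background than MPRAGE, but blood remains bright.

For the next pig, she should outline on T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), starting near TR 700 ms and TE 6.4 ms. Its echo train suppresses flowing blood and leaves leaky tissue conspicuous.

The approach has only limited support from macaques, with mixed results across labs. She should confirm that large vessels turn dark in pigs and compare both sequences, in alternating order, before committing.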